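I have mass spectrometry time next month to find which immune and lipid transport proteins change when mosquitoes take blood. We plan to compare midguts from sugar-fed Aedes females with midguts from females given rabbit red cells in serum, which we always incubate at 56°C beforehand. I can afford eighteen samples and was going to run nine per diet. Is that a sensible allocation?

Run six samples on each of three diets. Heating serum is itself a treatment: it disables components that act in the midgut and can change immune and lipid gene expression. Extra replicates cannot recover a response the meal never triggered. Split each rabbit's serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same washed cells. Feed both alongside sugar. Base claims about blood on unheated versus sugar. The existing evidence concerns RNA, so use unheated versus heated to measure the effect on your proteins.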